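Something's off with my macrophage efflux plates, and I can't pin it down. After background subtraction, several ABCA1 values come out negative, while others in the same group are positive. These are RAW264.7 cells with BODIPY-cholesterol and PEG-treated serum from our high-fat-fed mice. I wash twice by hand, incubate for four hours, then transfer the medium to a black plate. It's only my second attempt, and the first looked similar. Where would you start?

I'd start with well-to-well noise, especially from cell loss during washing. Assuming you calculate ABCA1 efflux as cAMP-treated minus untreated, you're subtracting two large, similar numbers. Much of the efflux to mouse HDL bypasses ABCA1, so modest scatter can push the difference below zero. Keep those negative values, since zeroing them biases the mean.

RAW cells dislodge easily, so check the wells before and after washing, add warm medium gently down the wall, and try poly-D-lysine if you see bare patches. Floating cells also carry label into your reading, so spin the collected medium at about 500 g for five minutes before transferring it. Lyse the monolayer in 1% cholic acid and calculate each well's efflux as medium divided by medium plus lysate, with blanks subtracted from both.

Next, check the background. Serum fluoresces and hemolysis quenches the signal, while lipemic samples may not clear properly with PEG. Use phenol red-free medium, give each serum a cell-free blank at the same dilution, and respin cloudy supernatants. Subtract no-acceptor efflux separately for induced and uninduced cells.

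The other possibility is weak induction. Use 0.3 mM cpt-cAMP or 8-Br-cAMP for 16 to 18 hours in medium with 0.2% BSA, and make a fresh stock if yours is old.

Before using more samples, run one plate with no acceptor, apoA-I at 10 to 20 µg/mL, and pooled PEG supernatant at 1% and 2.8%, each with and without cAMP. Use six replicates, avoid the edge wells, and add acceptors from master mixes. Replicate CVs above 10 to 15% point to handling, while a flat apoA-I response points to induction or the apoA-I itself. If apoA-I efflux rises severalfold and the serum replicates are tight but barely shift, the ABCA1 component is simply small. In that case, report total efflux with and without cAMP, or try tritiated cholesterol if you need to resolve that small difference.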